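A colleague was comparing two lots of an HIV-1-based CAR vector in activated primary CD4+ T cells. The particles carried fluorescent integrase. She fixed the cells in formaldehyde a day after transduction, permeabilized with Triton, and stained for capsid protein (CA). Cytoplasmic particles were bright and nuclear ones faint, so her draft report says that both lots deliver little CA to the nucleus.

Repeat the stain with 15 µM PF74 for the last two hours of culture and 10 minutes of ice-cold methanol after formaldehyde. Host CPSF6 hides nuclear CA, so her bright cytoplasmic particles validate nothing. Either treatment uncovers it in HeLa-derived cells, but these T cells need both, and other cell types need their own check. Shorten the pulse if staining holds up. Compare nuclear spot counts against DMSO, since labs disagree about drug-induced losses. PF74 can also open and relocate capsids, so she should assess position, integrity and DNA exposure without it.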